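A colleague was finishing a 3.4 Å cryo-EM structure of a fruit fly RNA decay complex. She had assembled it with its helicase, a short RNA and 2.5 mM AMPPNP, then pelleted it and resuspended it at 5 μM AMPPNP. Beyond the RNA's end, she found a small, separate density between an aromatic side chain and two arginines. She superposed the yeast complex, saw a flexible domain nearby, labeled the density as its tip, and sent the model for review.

The telling detail is that an RNA-binding groove with no RNA in it was exposed to 2.5 mM AMPPNP. An aromatic ring can stack against a base, and arginines can grip phosphates. The nominal 500-fold dilution does not guarantee removal, since pellets carry assembly liquid with them and bound molecules may dissociate slowly.

The superposition shows only that a domain can lie nearby in yeast. It does not establish that flies conserve that domain, or explain why its tip would appear with nothing attached.

She should compare the density's size with a well-resolved nucleotide in her map. If they match, she should fit AMPPNP first, even if the ATPase site already contains it. Other additives and ions come next, with each refined against one half-map and checked against the other. If AMPPNP fits best, the paper should call it a probable product of sample preparation, give the assembly concentration, and infer no function. An unclear result should stay unmodeled. Support for this kind of retention is limited, so a preparation lacking AMPPNP would be the most useful check.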